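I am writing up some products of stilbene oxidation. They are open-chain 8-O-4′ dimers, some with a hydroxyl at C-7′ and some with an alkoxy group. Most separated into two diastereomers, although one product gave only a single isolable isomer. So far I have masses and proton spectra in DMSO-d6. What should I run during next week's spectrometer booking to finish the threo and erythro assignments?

Spend most of the booking on carbon spectra, with solvent, temperature and concentration matched within each pair. Your existing couplings cannot settle this. The neolignan rule promises a large threo value and a small erythro value, but in DMSO-d6 these isomers are practically identical, even as ethers. Skip ROESY, which also fails to separate them.

Add HSQC and HMBC to identify C-7′ and C-8′, whose order switches between alcohols and ethers. Within each pair sharing a substituent, provisionally call the member with both shifts higher threo. Expect a margin of 0.5–1 ppm.

Use the remaining time for an alcohol pair in acetone-d6. Measure the splitting at H-8′, because H-7′ may also couple to the hydroxyl. Your proposed threo isomer should be near 7 Hz, about 1 Hz above its partner. This check has thin support and is untested for ethers, so include an authenticated pair if you have one.

Report your lone isomer, and any conflicting pair, as tentative. Compare literature shifts only in the same solvent, and claim only relative configuration.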